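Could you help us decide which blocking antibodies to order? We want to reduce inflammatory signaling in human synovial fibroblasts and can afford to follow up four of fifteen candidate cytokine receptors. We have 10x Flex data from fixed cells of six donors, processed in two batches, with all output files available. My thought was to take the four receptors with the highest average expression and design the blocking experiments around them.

Before ordering, find out whether probe performance is choosing your shortlist. A Flex total usually combines three probes, whose signals may span two orders of magnitude. A receptor detected by just one could fall about threefold behind an equally expressed rival.

1. From the raw probe-by-barcode matrix, take real cells from all donors and calculate zero-inclusive probe means.
2. Divide each mean by the highest for its gene. Keep probes scoring at least 0.2, using the same list for both batches. These scores mean little for barely detected receptors.
3. Divide each cell's retained total for a gene by the number of probes kept, normalize, and rank again.
4. Repeat at 0.1 and 0.3. Verify that dominant probes label plausible cell types and that rejected ones do not mark a rare subset.

Prioritize receptors that rank well under both this calculation and the default sums, because the adjustment's benefit is unproven. Where the rankings disagree, check surface protein by flow cytometry before committing to a blocking experiment.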